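Dear student,

What could be more neutral than a nature video? Researchers use one as the control when inducing a sense of unreality by mirror gazing. Yet solitary viewing in low light brings on that feeling too, perhaps through passive absorption, so the mirror's effect is underestimated. Something chosen for being bland in one respect can be potent in the respect being measured.

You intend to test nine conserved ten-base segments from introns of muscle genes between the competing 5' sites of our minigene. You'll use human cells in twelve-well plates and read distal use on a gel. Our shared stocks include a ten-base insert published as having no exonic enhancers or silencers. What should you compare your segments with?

The convenient choice earned its reputation on a different test from yours, and a comparator with overlooked activity cancels that much of a real effect. Our stock insert could be your nature video. In these reporters, active intronic sequences mostly suppress the intron-proximal site, so you might abandon good segments simply because the control kept pace with them.

An insert without exonic motifs may still contain exactly that kind of intronic suppressor. Screen it, and every other control, against conserved intronic elements, including the bases across each cloning junction. Don't just swap in one cleaner sequence, because some alter splicing without a recognisable motif. Make six to nine unrelated controls of equal length and transfect them in triplicate. Reclassify any whose motif and splicing shift agree, record that decision, and measure your segments against the mean of those that remain.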